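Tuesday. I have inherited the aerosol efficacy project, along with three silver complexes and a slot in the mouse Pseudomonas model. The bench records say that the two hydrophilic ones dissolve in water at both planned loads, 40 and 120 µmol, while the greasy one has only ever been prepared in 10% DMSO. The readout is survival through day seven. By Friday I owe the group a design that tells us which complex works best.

I should leave the hydrophilic pair in sterile water, give each vehicle a concurrent infected sham, and put that pair in DMSO only as additional bridging arms. One solvent throughout would look tidier, but it would assume that DMSO acts equally at every dose. With soluble silver, it can apparently take away nearly all the protection at the top dose and turn the dose response upside down. I could wrongly reject 120 µmol, and a solvent-only group would never warn me.

First I'll see how little DMSO keeps the greasy complex dissolved at 120 µmol. That sets the percentage for its sham and the bridges too. I want both soluble complexes bridged at both loads, but if cages run short, the 120 µmol bridges stay.

Afterward I'll subtract the appropriate sham's survival from each arm, then take DMSO benefit minus water benefit at each load, with confidence intervals. The effect isn't firmly established, so I need my own estimate, and a wide interval will settle nothing. If the vehicle matters, I'll rank only within vehicles.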